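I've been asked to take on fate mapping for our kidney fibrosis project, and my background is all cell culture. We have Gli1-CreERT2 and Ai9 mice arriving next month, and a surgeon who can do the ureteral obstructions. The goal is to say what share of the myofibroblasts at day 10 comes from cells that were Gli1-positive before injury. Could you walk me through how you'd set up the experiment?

I'd label healthy adults, let the tamoxifen clear, then obstruct one ureter and count the fraction of myofibroblasts that are tdTomato-positive at day 10. Breed mice heterozygous for both alleles, since the Gli1 knock-in disrupts the gene. Allow three to four months to get your first cohort.

At about eight weeks, give tamoxifen in corn oil at 100 mg/kg by gavage, three times on alternate days. Wait at least two weeks before surgery, preferably three. This washout matters because injury induces Gli1, and lingering drug would label newly positive cells. Pilot the dosing and staining in two or three mice first.

Plan on six to eight obstructed mice, balanced by sex, plus three or four each for a labeled preinjury baseline, sham surgery, and oil alone followed by obstruction. That last group reveals tamoxifen-independent recombination, to which Ai9 is prone. Keep the contralateral kidneys too, and use a Cre-negative littermate to set background.

At day 10, perfuse with PBS, fix kidney halves in 4% paraformaldehyde for two to four hours in the cold, sink in 30% sucrose overnight, and cut 7 to 10 micron cryosections. Native tdTomato survives this well. Stain for alpha-SMA in far red, since kidney autofluoresces strongly in green, and add DAPI. PDGFR-beta is a useful confirmatory stain.

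Take about ten systematically sampled confocal fields each from cortex and outer medulla, spread over three sections. Working blind, divide the number of nucleated interstitial cells positive for both tdTomato and alpha-SMA by all those positive for alpha-SMA. Exclude vessel walls, whose smooth muscle can carry both signals. Aim for at least 500 cells per mouse, and treat each mouse as one replicate. Flow is a useful cross-check, but fibrotic kidneys release these cells poorly.

Incomplete labeling will make your figure an underestimate, so use Gli1 RNAscope on baseline kidneys to measure labeling efficiency and report it alongside.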